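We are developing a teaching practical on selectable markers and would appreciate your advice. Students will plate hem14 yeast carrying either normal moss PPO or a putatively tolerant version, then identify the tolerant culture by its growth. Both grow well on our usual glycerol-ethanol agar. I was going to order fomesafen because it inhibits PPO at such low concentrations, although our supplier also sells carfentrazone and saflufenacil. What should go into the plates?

Hold that order, since fomesafen may let both cultures flourish whatever the pH, making both look tolerant. Even the alternatives can require several hundred times their enzyme IC50. Try carfentrazone at 100 µM in pH 6 agar, or saflufenacil at 500 µM in agar brought to pH 3 after autoclaving and cooling. Keep the recipes separate, because acid helps saflufenacil and hinders carfentrazone. Moss PPO may need different amounts, so rehearse with the normal strain at both pH values, varying doses twofold. Adopt conditions where it scarcely grows while matching DMSO-only plates support both cultures.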